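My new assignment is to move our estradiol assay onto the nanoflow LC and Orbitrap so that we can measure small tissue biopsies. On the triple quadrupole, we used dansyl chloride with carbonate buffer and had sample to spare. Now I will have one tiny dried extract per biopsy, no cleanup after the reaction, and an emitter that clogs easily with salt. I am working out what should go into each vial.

The natural thing to reach for is 4-dimethylaminopyridine (DMAP), but I would forfeit around a third of my derivative before it reached any detector. DMAP serves for the aryl fluoride MPDNP-F, whereas my sulfonyl chloride calls for quinuclidine, which should perform like carbonate.

I will add dansyl chloride and quinuclidine free base in acetonitrile, with enough base to absorb the HCl, and try 60 °C for 15 minutes. Because the evidence is sparse, I will first confirm that equal standards give similar absolute areas with quinuclidine and carbonate after identical desalting.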